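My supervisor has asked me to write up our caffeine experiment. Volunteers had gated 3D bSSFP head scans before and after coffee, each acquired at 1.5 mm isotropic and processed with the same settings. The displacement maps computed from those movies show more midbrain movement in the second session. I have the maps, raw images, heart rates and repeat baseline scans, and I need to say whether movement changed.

Could the increase come from resolution? I would suspect that if the second session had used voxels above about 1.8 mm, where phase-based optical flow can overread, perhaps by treating partial volume flicker as motion. Both sessions used 1.5 mm, so that explanation is out, and I need no extra resolution scans. I will make the routine heart rate and global flicker checks, subtract each person's baseline peak from their later peak, and judge the paired differences against baseline repeatability. If the increase holds, I will report greater apparent displacement after coffee.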